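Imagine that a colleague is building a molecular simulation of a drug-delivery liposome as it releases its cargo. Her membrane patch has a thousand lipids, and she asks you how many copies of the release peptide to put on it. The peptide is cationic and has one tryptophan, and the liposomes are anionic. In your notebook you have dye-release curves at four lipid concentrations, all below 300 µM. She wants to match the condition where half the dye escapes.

Most of you would plot half-release dose against lipid and multiply the slope by a thousand. But that slope is apparent, and leakage can suggest severalfold stronger partitioning than fluorescence does. The evidence is slim, so test your own system.

Record dye-free tryptophan spectra at her chosen concentrations, since partitioning shifts with both. Subtract blanks and fit two log-normal bands, locking the free band's position and width to a buffer standard. Their free-band amplitude ratio, sample over standard, times the standard's concentration gives free peptide. Subtract that from total peptide, divide by lipid, and now multiply by a thousand.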